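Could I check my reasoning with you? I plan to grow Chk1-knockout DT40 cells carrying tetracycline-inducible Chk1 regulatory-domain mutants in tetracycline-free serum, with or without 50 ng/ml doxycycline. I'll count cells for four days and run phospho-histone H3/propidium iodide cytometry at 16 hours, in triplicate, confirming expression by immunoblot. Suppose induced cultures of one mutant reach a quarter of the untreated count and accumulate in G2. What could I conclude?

Your two cultures differ in doxycycline as well as in mutant protein, so the drug's effect does not cancel. However, 50 ng/ml is well below the microgram-per-millilitre concentrations that usually disturb mitochondrial translation and growth. It would have to cost two doublings and cause G2 accumulation, which is very unlikely.

Your untreated cells also essentially lack Chk1, so induction adds both the protein and its mutation. Could any Chk1 do this? Restoring ordinary amounts should help knockout cells grow, although heavy overexpression might delay mitosis. That mainly limits how confidently you can credit the mutation, which a wild-type line at matched expression would settle.

Provided the extra 4N cells are phospho-H3 negative and the mitotic fraction falls, you can conclude that expressing this mutant impairs population growth and delays entry into mitosis. The likeliest explanation is that it has lost autoinhibition and signals without added DNA damage, although a kinase-dead version would be needed to show dependence on catalysis. A quarter of the count represents two fewer net doublings over four days, which could reflect slower cycling, arrest of some cells or death, so it does not establish a complete, lasting arrest.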